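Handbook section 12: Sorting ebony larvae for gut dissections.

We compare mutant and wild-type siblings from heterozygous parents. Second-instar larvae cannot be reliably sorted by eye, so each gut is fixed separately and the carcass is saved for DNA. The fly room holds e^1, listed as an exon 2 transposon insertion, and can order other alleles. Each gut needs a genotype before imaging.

A gel scored straight from the e^1 annotation could put every mutant gut in the control group, because this allele can give a wild-type-sized product across exon 2.

1. Before crossing, amplify that site from dark homozygous adults. Laboratories' results are mixed, so test our own stock. A normal-sized band disqualifies the assay, even with a transposon primer added, since homozygotes would keep that band.
2. Prefer e^11 when any loss of function will do. Its deletion of about 500 bp is visible by ordinary PCR.
3. Compare overlapping amplicons from mutant and wild-type adults, and sequence the shortened one, so that primers can sit outside both breakpoints.
4. Design a 1,000 bp wild-type product. Mutants then give about 500 bp, and heterozygotes give both.
5. Test carcasses of known heterozygotes, because the short product can hide the long one. Check that siblings approach 1:2:1.
6. Confirm loss by western blot if needed. Ebony mRNA can be elevated in e^11, so transcript measurements could condemn a good stock.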